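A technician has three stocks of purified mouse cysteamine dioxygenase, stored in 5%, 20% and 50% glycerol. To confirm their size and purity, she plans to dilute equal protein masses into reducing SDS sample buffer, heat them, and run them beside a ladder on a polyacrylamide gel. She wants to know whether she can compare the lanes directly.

**When would unequal glycerol matter?**

It matters when comparing this enzyme's rates or substrate-binding spectra. At 55%, glycerol speeds cysteamine oxidation about sevenfold at low substrate and 2.5-fold at saturation, so those comparisons require matched levels.

**Does this readout depend on that behavior?**

No. SDS and heat unfold the protein, and band position and purity depend on neither substrate binding nor turnover.

**What should she do?**

She should load equal masses without equalizing glycerol, check the main bands against the ladder, and compare the lanes directly for contaminants.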